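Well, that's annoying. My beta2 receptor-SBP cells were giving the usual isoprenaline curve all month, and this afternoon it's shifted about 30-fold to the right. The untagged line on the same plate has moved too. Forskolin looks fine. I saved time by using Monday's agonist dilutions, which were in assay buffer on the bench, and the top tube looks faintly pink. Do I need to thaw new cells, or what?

Your isoprenaline has almost certainly oxidised, so don't thaw anything yet. Catecholamines degrade within hours in neutral buffer, and the pink colour is the oxidation product. Both lines shifting together while forskolin stays normal fits nicely.

Make a fresh 10 mM stock in 10 mM HCl and freeze single-use aliquots away from light. Dilute just before use into buffer containing 0.1 mM freshly made ascorbate, keep the tubes on ice under foil, and include ascorbate in the vehicle wells.

Run the fresh series beside Monday's, and you should see your usual EC50 return. If it doesn't, try salbutamol or formoterol, which are much more stable. A normal curve would point to your isoprenaline powder, while another shifted one would justify replacing the buffer and medium, then thawing an earlier passage.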